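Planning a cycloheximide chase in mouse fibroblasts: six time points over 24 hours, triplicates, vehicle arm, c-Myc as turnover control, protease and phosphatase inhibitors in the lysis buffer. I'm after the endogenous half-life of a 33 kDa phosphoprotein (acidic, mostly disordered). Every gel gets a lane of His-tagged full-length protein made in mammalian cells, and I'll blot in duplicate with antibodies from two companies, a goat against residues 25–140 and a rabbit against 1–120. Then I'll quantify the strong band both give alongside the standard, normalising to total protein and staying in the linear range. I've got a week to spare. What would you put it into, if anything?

Most of what could distort the decay curve is already covered. c-Myc will show that translation stopped, the vehicle arm will reveal drift in the cultures, and total-protein normalisation within the linear range avoids relying on a housekeeping protein that also decays. The inhibitors limit proteolysis and dephosphorylation after lysis. Cycloheximide toxicity could affect the late points, but six samples give you some room to lean on the earlier ones.

All of that could work, though, and give you a beautiful half-life for the wrong protein. Your identification rests on two antibodies agreeing and on the band running beside the standard. The antibodies come from different companies and hosts, but their immunogens share residues 25–120, which is most of each. They could recognise the same epitopes, and therefore the same unrelated protein. Their agreement is less independent than it looks.

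The standard shows that they can detect your protein when it is loaded, but cannot show what they detect in a fibroblast lysate. An acidic, disordered phosphoprotein often migrates well above its calculated mass. Mammalian expression helps account for that, yet the tag and cell-specific modifications can still shift it, and plenty of proteins occupy any given stretch of gel. Your endogenous protein could be a faint band or smear near a strong cross-reactive one. If that neighbour were stable, you would report a long half-life with tight triplicates and no sign of trouble.

The band may well be right, but nothing planned ties it to the gene, and more time points or another antibody wouldn't do so either.

Put the week into a knockdown in these fibroblasts before the chase. Use two independent siRNAs and a non-targeting control, confirm transcript loss by qPCR, and blot with both antibodies at about three and five days, allowing for slow turnover. If the strong band falls with both siRNAs, run the chase as designed. If another species falls instead, quantify that one. If nothing falls despite good transcript depletion, hold the chase until a knockout distinguishes a very stable protein from cross-reactivity.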